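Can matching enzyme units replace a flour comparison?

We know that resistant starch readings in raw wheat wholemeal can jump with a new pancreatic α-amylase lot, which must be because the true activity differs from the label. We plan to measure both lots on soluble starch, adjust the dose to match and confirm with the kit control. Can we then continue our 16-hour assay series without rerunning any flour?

No. Differing amylase activity is only one possible explanation. Side activities or a flour inhibitor could also be involved, so matching units is not an established fix. Both your checks also lack wholemeal, whose reading can double between lots while purified starch and kit controls barely change.

Digest each kind of wholemeal and one control in triplicate with both lots, keeping everything else constant. Continue the series if the flours and control agree. If they do not, rerun the flours you need to compare using a single recorded lot.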